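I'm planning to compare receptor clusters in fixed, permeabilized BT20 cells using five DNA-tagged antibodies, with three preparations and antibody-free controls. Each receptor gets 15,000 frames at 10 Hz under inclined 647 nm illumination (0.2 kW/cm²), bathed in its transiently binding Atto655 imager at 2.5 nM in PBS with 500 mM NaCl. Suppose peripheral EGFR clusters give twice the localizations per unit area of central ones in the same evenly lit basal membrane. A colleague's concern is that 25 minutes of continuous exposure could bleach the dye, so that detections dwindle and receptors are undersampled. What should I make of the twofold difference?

Take it as roughly twice the density of antibody-labelled EGFR in the peripheral clusters, provided it holds across your three preparations. Bleaching of the dye would not explain it.

In DNA-PAINT, the dye is continually replaced. Each imager binds for something like a second and leaves, and the next binding event brings a fresh fluorophore. A dye that bleaches while bound shortens only that event. At 2.5 nM, every 100 µl of bath holds roughly 150 billion imagers, of which only a tiny fraction is illuminated, and diffusion refreshes that region within seconds. Twenty-five minutes at this modest intensity will barely touch the supply, so detections should stay nearly steady.

Your peripheral and central clusters are also recorded simultaneously, under the same light and in the same bath. Any shortening of events would reduce both counts in proportion and leave their ratio intact. Since localizations accumulate in proportion to accessible docking strands, you can report an approximately twofold enrichment of EGFR labelling per unit cluster area at the periphery.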